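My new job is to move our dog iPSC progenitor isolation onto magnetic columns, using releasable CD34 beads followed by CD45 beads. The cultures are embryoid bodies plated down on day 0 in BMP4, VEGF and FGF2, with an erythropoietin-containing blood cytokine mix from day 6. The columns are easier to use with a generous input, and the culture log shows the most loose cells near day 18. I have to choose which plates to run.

Day 18 would load the columns nicely, but mostly with erythroid cells. Beads can only catch what is present, and the CD34+CD45+ stage comes around days 6–7 and may be over by day 9. It starts with the first loose round cells, so I cannot wait for the new cytokines to take effect.

I will run day 7 plates and build up the input by combining many wells. To be cautious, I will keep the floaters at the day 6 change and include the gently dissociated attached cells, strained to remove clumps. Both selections are needed, as CD34 also captures endothelial-like cells.

Before spending any beads, I will stain a well a day over days 5–9 and multiply its viable count by the share that is double positive. The timing is known from just one protocol and apparently one line, so my own peak decides the date. Afterwards I will check eluate purity by flow and read methylcellulose colonies at 14 days. I will call the product primitive-like progenitors.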